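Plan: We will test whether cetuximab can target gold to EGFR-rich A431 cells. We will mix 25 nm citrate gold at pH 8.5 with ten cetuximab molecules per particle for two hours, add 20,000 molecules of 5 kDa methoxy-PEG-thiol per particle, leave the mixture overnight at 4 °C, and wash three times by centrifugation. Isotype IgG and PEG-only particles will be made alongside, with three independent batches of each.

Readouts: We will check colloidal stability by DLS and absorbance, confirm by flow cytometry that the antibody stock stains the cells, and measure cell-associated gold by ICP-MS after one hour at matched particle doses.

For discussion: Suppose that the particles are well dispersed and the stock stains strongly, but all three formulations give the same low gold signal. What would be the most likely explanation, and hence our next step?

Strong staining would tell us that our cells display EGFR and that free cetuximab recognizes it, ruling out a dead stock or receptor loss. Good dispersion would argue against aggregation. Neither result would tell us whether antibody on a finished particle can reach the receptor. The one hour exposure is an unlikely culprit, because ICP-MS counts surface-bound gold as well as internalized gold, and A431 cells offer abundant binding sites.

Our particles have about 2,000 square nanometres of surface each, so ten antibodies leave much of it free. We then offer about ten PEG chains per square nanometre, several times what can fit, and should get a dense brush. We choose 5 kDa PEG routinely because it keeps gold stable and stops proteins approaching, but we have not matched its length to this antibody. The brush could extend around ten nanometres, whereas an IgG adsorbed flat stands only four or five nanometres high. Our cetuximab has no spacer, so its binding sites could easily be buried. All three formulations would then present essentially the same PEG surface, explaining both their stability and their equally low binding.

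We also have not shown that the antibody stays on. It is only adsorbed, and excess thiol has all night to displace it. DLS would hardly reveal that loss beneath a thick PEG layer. What would hold it against that competition? IgG makes many contacts with gold, but most are individually weaker than a gold to sulfur bond. Whenever one lifts, a thiol can take its place, and we supply two thousand thiols per antibody. The protein could be peeled off gradually and discarded in the washes, even though it arrived first and had room to spare. Shielding requires nearly every binding site to be buried, including those on upright antibodies, whereas stripping would simply turn all three formulations into PEG-only particles.

Displacement is therefore our leading suspect, although results differ between laboratories and we need to check our own particles. We would treat a known amount of washed gold with DTT and hot SDS, then run the released material on a gel beside antibody standards. If cetuximab is missing, we would attach it and the isotype through a sulfur-terminated PEG linker before backfilling, and confirm retention before returning to cells. Shielding would be worth pursuing only if the antibody proves to be there.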